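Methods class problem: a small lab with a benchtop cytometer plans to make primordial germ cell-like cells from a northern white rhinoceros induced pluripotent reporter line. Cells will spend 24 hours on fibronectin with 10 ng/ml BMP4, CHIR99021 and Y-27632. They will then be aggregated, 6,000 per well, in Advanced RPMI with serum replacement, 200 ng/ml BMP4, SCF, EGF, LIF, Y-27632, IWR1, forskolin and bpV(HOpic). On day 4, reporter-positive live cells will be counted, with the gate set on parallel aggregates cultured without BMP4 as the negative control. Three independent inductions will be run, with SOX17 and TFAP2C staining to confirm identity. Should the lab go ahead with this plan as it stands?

We begin with what produces our number: the fraction of live cells brighter than a boundary drawn on the aggregates without BMP4. For that to measure yield, those aggregates must have the same background as the induced ones and contain essentially no reporter-positive cells.

Some worries are already covered. A reporter might also light up in endoderm or another unwanted lineage, but SOX17 together with TFAP2C gives us a good check on identity. Dead cells are excluded, three independent inductions will show variability, and counting a fluorescent population is well within the ability of a benchtop cytometer with the appropriate channel.

Now we trace the history of the negative control. As parallel aggregates, these cells have already spent 24 hours in BMP4 and a WNT agonist. They are then packed together, where they can supply BMP to one another, in a medium that still contains factors supporting germ cell survival and expansion. Leaving out the 200 ng/ml BMP4 therefore does not ensure that the pathway is off or that specification has not begun. We cannot say how many germ cell-like cells this line will make under those conditions, but we have no grounds for assuming none.

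If those cells formed a separate bright cluster, we might notice them. If they formed a shoulder, we would probably place the gate above it and discard real positives from every induced sample. A successful induction could then look poor. All three repeats would share the bias, and staining the induced cells would confirm that germ cell-like cells exist without telling us how many the gate had missed.

We should therefore change the gating control before going ahead, because it carries a real risk of understating the yield. We set the gate on the parental line lacking the reporter, taken through the same induction to match autofluorescence, and treat the aggregates without BMP4 as an experimental comparison whose positive fraction we measure.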